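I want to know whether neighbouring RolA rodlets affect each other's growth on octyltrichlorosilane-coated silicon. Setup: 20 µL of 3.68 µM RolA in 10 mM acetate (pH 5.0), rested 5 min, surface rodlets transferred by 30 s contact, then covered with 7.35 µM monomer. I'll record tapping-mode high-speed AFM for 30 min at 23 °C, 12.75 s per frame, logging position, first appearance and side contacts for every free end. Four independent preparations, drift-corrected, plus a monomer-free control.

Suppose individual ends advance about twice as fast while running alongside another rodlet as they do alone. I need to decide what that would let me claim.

Your seeds form at an air–water interface, so they could differ in structure or orientation from rodlets nucleated on the silane. That might shift absolute rates, but to create your result, origin would have to determine both speed and whether an end has a neighbour. An end that speeds up on making side contact keeps the same origin throughout, and all the growth you measure takes place on the same surface. Your first-appearance log also lets you compare rodlets present at the start with those appearing later, so I don't see transfer as a likely explanation.

Monomer supply could matter if contacts and solitary growth occur at different times. However, contacts should become more common late, as monomer and free surface decline, and neighbouring ends would compete for material. Both would tend to slow accompanied ends. An early build-up of adsorbed protein could act the other way, but would accelerate solitary ends too, which you can see by comparing ends in the same frames.

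The tip can also blur an end beside another rodlet or nudge it along. Blurring should give a one-off position error of roughly a few to ten nanometres, which would not sustain a doubled slope over several frames. Pushing would move the whole rodlet without lengthening it, and should show in your monomer-free control. Both classes of end receive the same scanning, so a twofold difference from the tip alone is unlikely.

You could claim that side contact with another rodlet locally promotes RolA elongation, by about twofold on this surface under these conditions. The strongest evidence would be the same ends accelerating on contact and slowing after passing the neighbour. The result would not establish whether the neighbour concentrates monomer, helps it convert or stabilises the growing end. At 12.75 s per frame, faster addition and fewer brief pauses can also look alike, so report it as an increase in net elongation rate.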